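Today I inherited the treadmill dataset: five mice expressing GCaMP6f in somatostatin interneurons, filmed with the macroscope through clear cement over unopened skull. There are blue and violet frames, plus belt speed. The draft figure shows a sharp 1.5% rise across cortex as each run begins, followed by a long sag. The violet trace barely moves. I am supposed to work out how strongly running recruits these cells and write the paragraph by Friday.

My instinct is that anything this quick must be neural. But would it appear without a calcium sensor? Through this preparation it could, because GFP alone can jump and then sag as absorption by blood changes. Vessel constriction might explain the jump, though that is unconfirmed. Such effects can reach a few percent, which would cover my whole signal.

The quiet violet trace doesn't settle it. Light at 405 nm samples tissue and blood differently, so it can miss what the blue frames contain.

Above all, then, I need mice with GFP in somatostatin cells, under the same cement, on this rig. I'll process both groups identically, calculate (F − F0)/F0 against pre-run baseline, and compare regions at matched belt speeds. I'll inspect early and late GFP residuals, then subtract GFP from GCaMP, resampling animals first and runs second. That difference will be approximate, since brightness and background differ.

I'll also request glass windows, which should largely remove the false jump while leaving the sag.

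Friday's paragraph will say that fluorescence rose and fell, and that recruitment cannot yet be quantified.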